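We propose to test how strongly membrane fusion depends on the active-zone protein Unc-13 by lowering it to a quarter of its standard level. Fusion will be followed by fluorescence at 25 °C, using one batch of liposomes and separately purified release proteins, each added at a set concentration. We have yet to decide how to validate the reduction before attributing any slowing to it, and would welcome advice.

Variation between liposome preparations is the obvious objection, but your single batch answers it.

More interesting is that you reduce one member of a cooperating group and assign it the whole effect. That misleads when other members dwindle with it. In fly motor neurons, prolonged RNAi against the scaffold Rbp also halves unc-13 mRNA and lowers cac and Rim, possibly through coordinated regulation, so validation there must include partners.

Such losses require a system that makes and turns over its components. Yours has neither gene expression nor turnover, and every partner's amount is set by pipette. Ordinary validation will do. Check the Unc-13 stock's purity and concentration, replace the omitted volume with its storage buffer, and attribute reproducible slowing to reduced Unc-13.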